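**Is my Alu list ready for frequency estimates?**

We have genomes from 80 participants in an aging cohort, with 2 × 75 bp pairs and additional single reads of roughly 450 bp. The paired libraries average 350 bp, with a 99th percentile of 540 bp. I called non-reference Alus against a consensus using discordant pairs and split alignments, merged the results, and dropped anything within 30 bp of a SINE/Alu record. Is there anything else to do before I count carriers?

**Best answer**

Calls like yours arise whenever unique sequence is linked to something resembling Alu. A new insertion creates that link, but so can sequence already in the reference. Reads from 7SL RNA genes and pseudogenes match because Alu evolved from 7SL. Ordinary fragments also reach into existing Alus, and those of extreme length look discordant, placing false calls far beyond your 30 bp margin.

Go back to the unfiltered calls and keep their evidence labels.

1. Extract the 7SLRNA records, which RepeatMasker files under srpRNA. Add 200 bp on each side and remove every overlapping call.
2. Extend reference Alus by one fragment length each way. Your 540 bp percentile is a cautious choice. Remove overlapping calls that have only pair support.
3. Require two fragments on each flank for the remaining pair calls.
4. Spare calls with uniquely anchored splits in your long reads from step 2. Fragment length is irrelevant to them, and that mask hides real insertions.

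The widths have not been optimized, so check that call density flattens beyond each mask, separately for both evidence types. Then test random calls from each by PCR.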